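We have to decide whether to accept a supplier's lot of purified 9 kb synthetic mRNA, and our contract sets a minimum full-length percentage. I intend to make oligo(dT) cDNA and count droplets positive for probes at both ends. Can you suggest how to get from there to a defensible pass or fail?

Switch to one-step RT-ddPCR, with Poisson correction for ends sharing droplets by chance. At this length, oligo(dT)-primed two-step can miss half or more of the intact molecules, so you could reject good material. Two-region one-step can come close to electrophoresis.

Either format can create apparent fragments, and findings vary by lab. First measure a nearly intact reference with the same probe spacing. If it reads far below electrophoresis, recheck the reference, then modify the workflow and repeat. Once they agree, judge the lot against your contract.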